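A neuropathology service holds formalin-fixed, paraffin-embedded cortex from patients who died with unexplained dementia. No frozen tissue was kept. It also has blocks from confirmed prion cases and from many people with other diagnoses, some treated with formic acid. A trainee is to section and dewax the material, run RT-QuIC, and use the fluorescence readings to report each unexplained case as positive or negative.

Cut every block cleanly, then make all calls at one dilution validated against many matched negatives.

**1. Why not load plenty of tissue and repeat any doubtful result?**

Concentrated dewaxed brain (10⁻² to 10⁻³) generally escapes the inhibition seen with frozen brain, but negatives can react too, although laboratories differ. Repetition may clear a random reaction, whereas prions carried over on the microtome can react again, even in fresh homogenate. Therefore, remove each block's exposed surface with a new blade and take the sample with a second new blade.

**2. How should the trainee choose the dilution?**

Titrate known positives, including weak ones, from 10⁻² to 10⁻⁸ tissue alongside dozens of negatives, since a few can miss sporadic reactions. Match their processing, including formic acid, which lowers seeding. Cleanly recut and retest reactive negatives before deciding anything, because diluting to hide contamination can sacrifice weak cases.

Pick the dilution giving the clearest separation. The first candidate is 10⁻⁴, meaning 1:1,000 of a 10% homogenate, in PBS with 0.1% SDS and N-2 supplement. Add 2 µL to 98 µL of reaction mix in each of four wells. This starting value rests on limited evidence from autopsy frontal lobe, so the local titration decides.

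**3. How do the readings become a report?**

With reader settings fixed, average the wells' maximum fluorescence for each sample. The threshold is the mean of the negative samples' averages plus five standard deviations, at the chosen dilution. Check both dilution and threshold on independent known samples.

A positive needs an average above threshold and at least two of four wells rising. If only one rises, run four more and judge all eight together. Also recut and retest suspect samples. Dilution can miss weak cases, so reactivity confined to 10⁻² or 10⁻³ calls for confirmation by another method, such as immunohistochemistry.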